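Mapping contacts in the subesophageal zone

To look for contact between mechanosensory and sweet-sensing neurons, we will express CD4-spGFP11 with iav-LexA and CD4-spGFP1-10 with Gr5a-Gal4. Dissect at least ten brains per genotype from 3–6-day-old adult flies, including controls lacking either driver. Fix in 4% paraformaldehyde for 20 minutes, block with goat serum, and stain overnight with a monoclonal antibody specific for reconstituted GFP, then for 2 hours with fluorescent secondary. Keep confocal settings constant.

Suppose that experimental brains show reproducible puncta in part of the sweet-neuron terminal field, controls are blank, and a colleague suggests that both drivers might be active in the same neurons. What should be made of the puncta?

The obvious reading is that iav-expressing mechanosensory axons touch sweet-sensing axons where the puncta appear. Each GFP fragment is displayed on the outside of a membrane, and the antibody recognises them only once they have joined. The blank controls show that neither fragment alone, nor nonspecific staining, accounts for the signal.

The colleague's suggestion could undo this, because a neuron making both fragments can assemble GFP without touching another cell. Controls lacking one driver would still be blank, so they do not answer the objection. It would require one of the drivers to be active in the other's cell type, or both to be active in some third population projecting here.

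That is unlikely for this pair. Gr5a marks sugar-sensing gustatory neurons, whereas iav encodes a channel subunit characteristic of chordotonal mechanosensory neurons. These are separate sensory classes with different developmental programmes. Even within a taste bristle, touch and sugar are detected by different cells.

The pattern also argues against shared expression. These CD4 fusions are distributed over the whole cell membrane, so a neuron carrying both should be outlined along its incoming axon and branches. That would be true even if only a few neurons were involved. Discrete puncta confined to part of the terminal field, recurring from brain to brain, are what we would expect where two separate arbors meet.

Record the position of the puncta and the fraction of brains showing them, and present them beside the controls at identical settings. This form of GRASP reports membrane proximity, so describe the sites as contacts, without assigning synaptic function or direction. The straightforward reading holds: the puncta are good evidence that the mechanosensory and sweet-sensing neurons make contact in that part of the subesophageal zone.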